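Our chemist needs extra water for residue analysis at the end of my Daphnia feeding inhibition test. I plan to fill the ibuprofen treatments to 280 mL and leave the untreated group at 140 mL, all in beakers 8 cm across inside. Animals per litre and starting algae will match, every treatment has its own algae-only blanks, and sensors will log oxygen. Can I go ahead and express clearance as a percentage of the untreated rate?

Fill every beaker to 140 mL, and pool extra beakers for the chemist. Your proposed top-up doubles the ratio of water depth to diameter, from 0.35 to 0.70. Deeper water at the same width slows Daphnia and lowers their clearance, which you would mistake for drug inhibition. Blanks and oxygen sensors would miss this change in behaviour. Widening generally raises clearance, so matching depth in broader dishes could instead hide inhibition. If volumes must differ, preserve the ratio and include untreated animals at both volumes, since proportional scaling has not been directly tested.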